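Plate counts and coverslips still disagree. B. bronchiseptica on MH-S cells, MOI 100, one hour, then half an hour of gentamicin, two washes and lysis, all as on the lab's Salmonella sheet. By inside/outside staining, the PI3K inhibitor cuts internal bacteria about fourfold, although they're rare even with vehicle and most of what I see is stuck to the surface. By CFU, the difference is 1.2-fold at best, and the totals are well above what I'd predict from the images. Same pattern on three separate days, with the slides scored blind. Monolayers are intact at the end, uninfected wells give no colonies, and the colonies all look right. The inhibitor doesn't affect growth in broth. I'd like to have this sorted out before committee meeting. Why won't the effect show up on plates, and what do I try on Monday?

Your plates are most likely counting surface-bound bacteria that survive the gentamicin. Salmonella protocols typically use 100 µg/mL, but killing B. bronchiseptica in half an hour can take about 1 mg/mL. With so few inside, even a small surviving fraction outside would inflate the totals and bury a fourfold effect, so I'd trust the blinded images for now.

On Monday, test the kill, since your strain may need a different dose. Compare your current treatment with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes, plus polymyxin B at 100 µg/mL for an hour as a fallback. Use both the full inoculum in cell-free medium and cells infected on ice with cytochalasin D (about 2 µM, maintained during the 37 °C kill), which gives you attached bacteria with little uptake. Wash thoroughly to avoid antibiotic carryover, then plate the whole sample. Plenty of colonies from those cells under your current conditions would confirm the problem. A clean supernatant alone won't exclude it, because the survivors stay attached.

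Read the plates on Wednesday, then repeat the inhibitor comparison using the lowest dose that leaves no cell-free survivors and puts background well below your predicted internal count. Add three washes before the antibiotic, keep the inhibitor present through the kill and run matched coverslips, since high doses might also reach internal bacteria. Keep the kill short and infect without spinning, as this organism is cytotoxic and damaged cells let gentamicin in. Check membrane integrity by LDH release before lysis, and drop to MOI 10 to 20 if it exceeds uninfected controls.

If background stays high, show the committee the staining as your primary uptake measurement, with the kill test explaining the CFU.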